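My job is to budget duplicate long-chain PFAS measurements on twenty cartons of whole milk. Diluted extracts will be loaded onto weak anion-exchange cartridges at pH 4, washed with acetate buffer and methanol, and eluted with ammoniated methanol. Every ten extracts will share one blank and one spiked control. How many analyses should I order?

Counting only final eluates assumes that the washes are expendable. Wherever a wash loosens the target, the retained material understates the total. That is the danger with amine-coated magnetite (Fe3O4-PSA), from which plain acetone elutes long-chain PFAS, probably leaving little for a later basic solvent.

Such a loss requires a sorbent that lets go in solvent alone. Mine is a weak anion-exchange cartridge, whose charged amines hold these acids through methanol until ammonia removes the charge. This is the sequence it was made for.

The washes can therefore go to waste, and the ammoniated methanol goes for analysis. I'll order 48 analyses, covering forty extracts, four blanks and four spiked controls.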